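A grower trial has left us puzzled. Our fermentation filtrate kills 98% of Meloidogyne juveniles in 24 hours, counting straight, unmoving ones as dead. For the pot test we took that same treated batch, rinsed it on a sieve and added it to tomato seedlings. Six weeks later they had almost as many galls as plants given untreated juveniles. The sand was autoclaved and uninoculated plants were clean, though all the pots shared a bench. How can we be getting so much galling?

The filtrate probably paralysed the juveniles, and they recovered once you rinsed it off. Straight, motionless juveniles can still be alive, so your 98% measures immobility. Report it as 98% immobilised at 24 hours, with mortality not determined, and only call the filtrate nematicidal once you have confirmed death independently of movement in the filtrate. Clean uninoculated plants make spread across the bench unlikely.

Two other things could contribute. A heavy inoculum can saturate galling, and by six weeks in warm conditions the survivors' offspring may be adding galls. Unhatched eggs in the batch could also have survived treatment and hatched in the pots.

To separate these:

1. Expose freshly hatched, egg-free juveniles for 24, 48 and 72 hours, with water and uninoculated medium controls.
2. Rinse as before, hold in clean water, and count movement after 24 and 48 hours. Recovery confirms paralysis. For a quick check, add a drop of 1 M sodium hydroxide to a spare subsample, as live juveniles usually curl within minutes. Those that stay still could be deeply paralysed, so confirm death with a viability stain, checked first on live and heat-killed juveniles.
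3. Inoculate at least six seedlings per treatment with about 500 juveniles each. Include plants given just 10 untreated juveniles to show what 2% survival produces.
4. Stain roots with acid fuchsin at 7 to 10 days, or count galls at three weeks, before a second generation appears.

If they do recover, the filtrate may still protect roots while it remains present. Test it as a drench at planting, with and without weekly repeats, and include filtrate-only plants to check for phytotoxicity.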